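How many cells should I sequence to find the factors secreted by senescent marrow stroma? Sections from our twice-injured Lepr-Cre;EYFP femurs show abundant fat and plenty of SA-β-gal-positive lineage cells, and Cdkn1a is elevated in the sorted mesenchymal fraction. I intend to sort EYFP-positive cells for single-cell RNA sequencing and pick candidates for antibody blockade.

Find out whether the stained cells would reach the sequencer before choosing a number. Following repeated injury, they are likely to be mainly EYFP-inheriting adipocytes, which dissociation and sorting largely discard. Elevated Cdkn1a in the surviving mixture does not identify them.

Add perilipin and LepR to your section staining, check cell boundaries in z-stacks, and calculate positive cells over total cells separately for adipocytes and perilipin-negative LepR-positive stroma. If the stromal rate exceeds controls, use it to guide cell numbers. If the signal sits mostly in fat, examine candidates in situ.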